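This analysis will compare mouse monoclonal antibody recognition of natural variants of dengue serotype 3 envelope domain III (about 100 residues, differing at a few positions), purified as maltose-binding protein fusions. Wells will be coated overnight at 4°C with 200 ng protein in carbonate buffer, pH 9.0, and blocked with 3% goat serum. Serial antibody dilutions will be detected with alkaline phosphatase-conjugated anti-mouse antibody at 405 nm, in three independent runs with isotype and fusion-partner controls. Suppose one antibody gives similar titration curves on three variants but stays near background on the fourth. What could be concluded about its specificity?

Let's start with what the three matching curves give us. They show that the antibody and conjugate work, and that domain III prepared and coated this way can display the epitope. With quiet isotype and fusion-partner controls, we can assign that binding to domain III. So we need to ask why the fourth well differs.

Could the fourth protein simply have failed to coat? To flatten a whole titration, we would need to lose most of the antigen. All four proteins share a maltose-binding partner roughly four times the size of the domain, which should dominate adsorption, and they differ at only a few residues. A large coating difference is therefore unlikely, and pH 9.0 is a mild, routine condition that all four experience.

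Could that preparation be misfolded or clipped? Domain III has a disulfide bond, and a soluble fusion does not guarantee correct folding. However, these are natural variants that function in viruses, so an inherently broken fold is improbable. A bad batch remains possible, but our other monoclonals provide the check: normal binding to the fourth variant by any conformation-sensitive antibody would largely dispose of both worries. Meanwhile, the simple explanation is very plausible, because one substitution at a key contact can cut antibody affinity by orders of magnitude.

We would conclude that the antibody discriminates among serotype 3 variants, recognising three similarly and the fourth poorly or not at all over the concentrations tested. One or more residues that distinguish the fourth probably lie in or next to its epitope. We can pick candidates from the alignment and confirm them by swapping residues in both directions. This establishes variant-specific binding to the isolated domain, while escape from neutralisation would need testing separately.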